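Tracking immune cells in collagen droplets is meant to reveal whether they steer towards an attractant. The control has equal attractant inside and outside the gel. Yet cells can still drift outward, possibly because collagen captures some attractant, and subtracting that drift removes real steering.

Splicing reporters compare short inserts with a supposedly neutral one. If that insert contains an overlooked motif that suppresses a splice site, true suppressors look inactive beside it. In both cases, the control is already doing some of what we hoped to detect.

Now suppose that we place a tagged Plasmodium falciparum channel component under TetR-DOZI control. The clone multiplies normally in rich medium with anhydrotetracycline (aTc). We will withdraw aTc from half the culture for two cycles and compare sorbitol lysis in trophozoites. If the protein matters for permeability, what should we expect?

Once again our zero is something we built. The aTc culture corresponds to the uniform droplet and the neutral insert, and any permeability it has already lost will vanish from the comparison. We might see slower lysis on withdrawal, but we might see almost no change and wrongly dismiss the protein.

These lines can be defective on aTc despite healthy growth, probably because translation is only partly restored. How often is unknown. So run the unmodified parent too, with and without aTc, at the same stage. Take the reciprocal of each lysis half-time and compare both clone arms with the parent. Two equal but low values mean an impaired line, and cannot show that normal amounts of the protein are dispensable.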